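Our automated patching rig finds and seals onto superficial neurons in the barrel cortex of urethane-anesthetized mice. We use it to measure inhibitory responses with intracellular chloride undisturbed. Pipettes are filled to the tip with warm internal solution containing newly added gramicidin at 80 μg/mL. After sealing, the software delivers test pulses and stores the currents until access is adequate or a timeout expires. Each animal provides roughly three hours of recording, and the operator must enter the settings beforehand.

1. **Set the timeout to 10 minutes from gigaseal.** This mixture opens usable patches within about that time, whether a robot or a person makes the seal. A slice-style timeout of 30–60 minutes loses 20–50 minutes on every failure.
2. **Mix just before loading.** Warm the internal to 37 °C, add 4 mg/mL gramicidin in DMSO to reach 80 μg/mL, vortex for 40 seconds, and sonicate for 20. The timeout assumes this preparation.
3. **Schedule a −10 mV pulse every 30 seconds.** Access changes quickly. Series resistance in MΩ equals 10 divided by the transient peak in nA.
4. **Trigger acquisition at a plateau below 100 MΩ.** Stable access permits reliable voltage correction.
5. **Change pipettes if resistance exceeds 100 MΩ at timeout.** Such patches reportedly never become usable, even when they are creeping downward.
6. **Plot the resistance curves from early runs, failures included.** The limit rests on one laboratory's experience. If most attempts fail, remix first. If successes crowd the deadline, follow a few slow patches, and raise the timeout only if they become usable.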